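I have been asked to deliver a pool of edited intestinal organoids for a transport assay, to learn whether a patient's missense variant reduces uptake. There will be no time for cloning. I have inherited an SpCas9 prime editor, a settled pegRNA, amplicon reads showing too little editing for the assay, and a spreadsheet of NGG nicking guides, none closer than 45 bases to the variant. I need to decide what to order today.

Most people would try the spreadsheet guides and take whichever edits best. But those nick unedited DNA too, and simultaneous nicks make indels. Knockout cells in my pool could lower uptake and make a harmless variant look damaging.

I want a PE3b guide, which nicks mostly after the variant is installed. The spreadsheet cannot rule one out, because it omits NAG, a weak PAM that can still support a useful nick. I will scan the variant sequence, opposite the pegRNA protospacer, for 20 bases followed by NGG or NAG. I will keep sites where the edit creates the PAM or alters the protospacer, preferring new PAMs and changes within about ten bases of the PAM. Those get ordered first, with spreadsheet guides filling spare slots.

NAG has little evidence behind it, so I will sequence replicates beside untreated and pegRNA-only organoids. Among guides that beat the pegRNA alone and stay under my indel ceiling, I will take the best ratio of correct editing to indels. If none qualifies, I will omit the nick.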